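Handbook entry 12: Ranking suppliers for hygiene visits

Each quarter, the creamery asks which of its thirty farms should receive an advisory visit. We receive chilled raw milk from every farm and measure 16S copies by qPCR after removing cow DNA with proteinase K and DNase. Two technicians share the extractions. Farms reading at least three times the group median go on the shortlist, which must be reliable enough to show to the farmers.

1. Put EDTA into every milk before it is centrifuged. Use 3 mL of 0.5 M stock (pH 8.0) plus 2 mL TE per 45 mL. Untreated milk forms a casein clot, and briefly dispersing it with EDTA later yields three- to fourfold less signal. If the technicians use different orders, that alone could shortlist a farm.
2. Spin at 13,000 × g for 20 minutes at 4 °C and inspect the pellet. Restart any clotted sample from fresh milk, since it may read falsely low.
3. Deplete host DNA, then lyse with enzymes and beads, because either alone recovers bacteria poorly or unevenly.
4. Run purified DNA alongside blanks and template dilutions to expose background and inhibition.
5. Calculate relative signal as (1 + E)^(median Ct − farm Ct), with E the amplification efficiency. Shortlist values of three or more, comparing only identically prepared samples.
6. Do not rescue spin-first results with a correction factor. The penalty is only roughly known, and split aliquots will show its size here.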